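Until enough time has passed, I cannot tell something slow from something that has failed. Two things I have been reading bring this home.

The first concerns growing dendritic cells from mouse marrow. A one-week harvest catches the output of one progenitor type and makes a second look useless. The second actually peaks in the third week, probably because it has several intermediate stages to get through.

The other concerns prion-infected brain slices. Those from normal mice lose neurons only after months, long after prion levels plateau. An endpoint adapted from faster slices, which overproduce prion protein, finds no damage. Both mistakes come from letting the quicker case fix the calendar.

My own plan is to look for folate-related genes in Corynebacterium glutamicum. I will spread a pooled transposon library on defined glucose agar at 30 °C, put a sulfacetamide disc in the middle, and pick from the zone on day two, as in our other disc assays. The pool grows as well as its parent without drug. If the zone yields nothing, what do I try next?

Day two is borrowed too. Our other assays are my early progenitors and overproducing slices, and mutants struggling along under partial inhibition would be the late ones. I might blame the library and rebuild it for nothing. Healthy growth without drug tells me little about speed inside the zone.

The prion work can take a starting schedule from living animals, whereas my nearest guide is another species. In E. coli, sulfonamide resistance can take about seven days to become visible, against two for other drugs. I can only suspect the same here, so my next move is a time course. I will leave the day-two result undecided, keep the plates humid, and count for at least a week alongside parent-only plates. My endpoint will be the day when library counts stop pulling away from parent counts.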